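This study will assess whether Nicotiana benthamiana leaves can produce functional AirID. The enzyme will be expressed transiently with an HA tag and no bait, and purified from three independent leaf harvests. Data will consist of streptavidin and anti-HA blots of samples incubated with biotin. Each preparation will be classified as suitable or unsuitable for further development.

Scoring preparations by biotin on AirID itself could wrongly classify leaves as an unsuitable host. Active unfused enzyme from E. coli and wheat extract lacks that band, and we will allow for the same behaviour in leaves.

The primary outcome will be labelling of an initially unbiotinylated AviTag protein of distinct size. Reactions will contain 2 µM enzyme, 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride, sampled before and after 30 minutes at 37 °C. Enzyme-only and no-enzyme reactions will run alongside. Self-labelling will count only if the enzyme alone gains biotin, and no-enzyme background will be resolved before scoring.

Success is not guaranteed. The assay reveals activity that self-labelling misses, but these radiolabel conditions may give weak blots. Blank results will prompt more ATP and checks of expression, reagents and detection. A positive establishes only catalysis. The follow-up, labelling of a known partner by a bait fusion, is workable but not proven superior, and can miss true partners.

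Every preparation that labels the acceptor will advance to that follow-up.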